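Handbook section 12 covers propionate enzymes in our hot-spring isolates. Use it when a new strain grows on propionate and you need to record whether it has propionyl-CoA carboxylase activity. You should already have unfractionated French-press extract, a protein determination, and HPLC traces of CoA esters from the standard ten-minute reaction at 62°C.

1. Test for free methylmalonate before recording a negative, because hot extract can hydrolyze methylmalonyl-CoA before it accumulates or becomes succinate.
2. Run the reaction with [¹³C]bicarbonate to mark new product, sampling at 0, 5 and 10 minutes.
3. Dry stopped samples under nitrogen. Hot acid would destroy malonates.
4. Heat with MTBSTFA/anhydrous acetonitrile (1:1, 70°C, 30 minutes) to make the acid volatile.
5. Measure GC-MS ions 290 and 289, using standards to exclude succinate and subtract natural M+1.
6. Score increasing label as positive only if it needs ATP and propionyl-CoA, as carboxylation does.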